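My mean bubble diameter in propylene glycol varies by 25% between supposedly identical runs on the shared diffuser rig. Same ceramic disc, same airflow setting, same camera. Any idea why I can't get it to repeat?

My first suspect is the disc's starting state. Which pores bubble depends on how long it has soaked and what the last user ran, including higher flows, pulsing or surfactants. Rinse and dry it consistently, soak for a fixed time, then purge at about three times your working flow for two minutes and settle for ten. Always approach your setting from above. If the rig has an oscillator, record steady runs before using it, since in viscous liquids it can leave later bubbles smaller, possibly until the disc is dried.

Next is the glycol, whose viscosity falls about 5% per degree and also drops as it absorbs water. Use fresh, covered liquid at the same depth and within 1 °C. The same airflow setting can also hide leaks or supply pressure changes, so measure delivered flow with a soap-film meter.

To separate these, record three videos without touching anything, then three with a shutdown, soak and restart between them, then three with the purge after each restart. Log temperature, flow and pressure under the disc. Scatter that appears on restarting and disappears with purging points to the disc. If only different days disagree, suspect the liquid, residue or the previous user's runs.

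If even the untouched videos disagree, lock the focus, exposure and threshold, and size at least 500 bubbles from well-separated frames. Should the disc remain erratic, check its rim seal and get one for your use only.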